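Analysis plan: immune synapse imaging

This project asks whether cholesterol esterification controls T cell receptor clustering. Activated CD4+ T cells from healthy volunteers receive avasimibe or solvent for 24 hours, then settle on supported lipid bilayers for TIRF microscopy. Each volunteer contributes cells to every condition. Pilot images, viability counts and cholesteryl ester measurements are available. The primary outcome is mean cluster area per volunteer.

Rationale. Ester depletion in healthy cells shows that SOAT was inhibited, but cannot assign an imaging change to it. In this cell type, avasimibe also suppresses glucosylceramide synthase (GCS), raising surface membrane ceramide and lowering hexosylceramide roughly as much as D-PDMP does. The evidence is narrow and does not cover clustering, so we will test both routes.

1. Treatments. The decisive comparison will be solvent, avasimibe, pactimibe and eliglustat, imaged in parallel. The two SOAT inhibitors will be titrated to similar ester depletion without toxicity. D-PDMP will serve only as a biochemical benchmark, because its other actions can include trapping cholesterol in lysosomes.

2. Lipids. Every arm will be assayed for cholesteryl esters, free cholesterol, and plasma membrane ceramide and hexosylceramide. The last combines glucosylceramide, the main form in T cells, with galactosylceramide.

3. Calculation. Each volunteer's treated hexosylceramide/ceramide ratio will be divided by their solvent ratio, removing differences in membrane yield. Results consistently under one will suggest GCS suppression. Ceramide need not increase.

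4. Enzyme activity. We will incubate 40 µg of lysate protein for 30 minutes at 37 °C with 10 µM NBD-C6-ceramide and 2 mM UDP-glucose in 50 mM HEPES (pH 7.4), 25 mM KCl and 5 mM MnCl2. Extracted lipids will undergo thin-layer chromatography in chloroform/methanol/water (65:25:4). Fluorescent glucosylceramide will be compared with solvent and D-PDMP controls.

5. Interpretation. A clustering change reproduced by eliglustat but not pactimibe will favour GCS. The reverse, with sphingolipids unchanged under pactimibe, will favour SOAT. If both reproduce it, both may contribute. We will seek confirmation by knockout.

6. Reporting. If avasimibe alters neither sphingolipids nor GCS activity, we will consider this confound unlikely. If controls are incomplete, we will report a drug effect and name GCS suppression as a possible explanation.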